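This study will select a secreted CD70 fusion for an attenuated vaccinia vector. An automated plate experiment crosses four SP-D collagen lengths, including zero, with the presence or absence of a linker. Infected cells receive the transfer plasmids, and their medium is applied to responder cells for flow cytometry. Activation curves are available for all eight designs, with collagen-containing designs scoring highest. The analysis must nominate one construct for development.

These signals arise from plasmid-expressed protein and reflect both its abundance and its potency. Expression from the viral genome can selectively reduce the abundance of collagen-containing fusions, reversing the order whatever the readout. We will therefore build both the top design and the best collagen-free design as viruses. After replicate infections matched for cells, multiplicity and harvest time, we will nominate the recombinant whose medium reaches a fixed, unsaturated activation level at the greatest dilution. Evidence for reversal is confined to one partner and strain, so neither outcome is assumed.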